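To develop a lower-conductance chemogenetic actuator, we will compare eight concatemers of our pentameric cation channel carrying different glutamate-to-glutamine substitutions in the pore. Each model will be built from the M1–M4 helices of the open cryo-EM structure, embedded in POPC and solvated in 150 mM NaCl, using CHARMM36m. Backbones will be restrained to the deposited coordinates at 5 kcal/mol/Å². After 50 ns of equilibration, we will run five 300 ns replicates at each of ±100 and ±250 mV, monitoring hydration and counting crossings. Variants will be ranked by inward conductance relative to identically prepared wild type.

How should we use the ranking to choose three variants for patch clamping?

The ranking describes how each charge pattern conducts through a pore held in the wild-type shape. Restraints of 5 kcal/mol/Å² prevent collapse, but they also confine backbone atoms to a few tenths of an ångström. Pore glutamates, besides attracting cations, repel one another and contact neighbouring subunits, so replacing them could reshape the constriction, particularly in asymmetric arrangements. Side chains can still adjust, but any backbone response is suppressed. There is a real risk that a variant looks mildly reduced here yet barely conducts in a cell, and steady hydration would offer little reassurance because the restraints largely ensure it.

Omitting the extracellular and intracellular domains also removes resistance in series with the pore. This should mostly change the size of the reductions while preserving their order, so it matters less for selection. Simply releasing the restraints is unattractive, since an isolated transmembrane domain may collapse whatever its sequence.

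Counting sets another limit. A 50 pS channel gives about 47 crossings in the pooled 1.5 microseconds at 100 mV, and a variant with a fifth of that conductance gives about nine. The 250 mV runs help, but neighbouring ranks will probably overlap. I would trust the broad trend with charge removed much more than differences between arrangements of equal charge. The bottom of the list is least well resolved, and is also where lost cation selectivity or failed opening is most plausible.

Use the ranking to form broad groups, and patch one mildly, one moderately and one strongly reduced variant that still shows clear sodium flux, instead of taking the lowest three. Compare their single-channel currents with those of the wild-type concatemer, and keep the other five as candidates until those recordings show whether the predicted order holds.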